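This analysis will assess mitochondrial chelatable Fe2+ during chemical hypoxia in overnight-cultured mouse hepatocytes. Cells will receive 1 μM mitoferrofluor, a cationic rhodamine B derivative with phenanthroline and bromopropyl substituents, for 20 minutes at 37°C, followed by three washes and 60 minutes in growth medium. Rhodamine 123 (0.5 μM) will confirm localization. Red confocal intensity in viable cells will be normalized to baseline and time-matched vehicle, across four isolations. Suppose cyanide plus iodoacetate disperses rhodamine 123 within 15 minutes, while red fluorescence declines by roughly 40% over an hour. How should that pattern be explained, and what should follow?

Let's ask what could dim the red signal. Fe2+ binding to the phenanthroline quenches the rhodamine, but the probe also enters mitochondria as a cation, and rhodamine 123 tells us that the potential has collapsed. Could we just be watching it leak out?

We would need about 40% of the probe to remain free to leave. The bromopropyl group matters here, because it alkylates mitochondrial proteins, especially their thiols, and anchors the probe covalently. We have allowed loading, three washes and another hour for attachment and removal of unbound dye. A large mobile pool is therefore unlikely, and it should mostly leave alongside rhodamine 123, whereas our decline develops over an hour.

We might also consider bleaching or changes in the dying cell. Time-matched vehicle accounts for ordinary bleaching, restricting analysis to viable cells excludes lysis, and rhodamine B fluorescence is fairly insensitive to the expected acidification. Swelling could dilute the signal somewhat, but integrating intensity over the mitochondria handles that.

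So we should read this as depolarization accompanied by a rise in mitochondrial chelatable Fe2+, which quenches retained mitoferrofluor. Next we can confirm it with a membrane-permeant iron chelator, such as pyridoxal isonicotinoyl hydrazone, which should prevent much of the decline, and ask whether chelation also delays cell death. We should report the 40% as relative quenching, since it gives neither an iron concentration without calibration nor the source of the iron.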